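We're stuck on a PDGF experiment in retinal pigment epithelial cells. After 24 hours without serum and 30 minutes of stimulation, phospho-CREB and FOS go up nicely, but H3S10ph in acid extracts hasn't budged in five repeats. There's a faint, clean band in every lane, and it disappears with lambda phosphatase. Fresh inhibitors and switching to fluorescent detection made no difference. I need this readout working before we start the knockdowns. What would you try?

I'd try a different antibody first. In these cells, PDGF can induce Ser10 phosphorylation beside dimethylated Lys9, which blocks many clones. Acetylated Lys9 or Lys14 blocks some too. Lambda phosphatase shows that your band is phosphorylated, but not that the antibody sees the induced pool.

1. Reblot your existing extracts with a peptide-validated H3K9me2S10ph antibody. This form may not dominate in every culture, so check by running your current antibody alongside. Normalize each to total H3. If induction appears, you have your readout. Otherwise, try an H3S10ph/K14ac antibody, or an S10ph antibody with peptide data showing tolerance of both acetyl marks.

2. Check for mitotic background by staining starved and stimulated coverslips for S10ph and DAPI. A few dividing cells could supply your entire band, and they are rich in H3K9me2S10ph too. If you find them, use confluent cultures and starve for 48 hours, or quantify only interphase nuclei.

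3. Sample at 0, 5, 15, 30 and 60 minutes in case you're missing the peak. Include 50 ng/mL anisomycin for 30 to 60 minutes as a positive control, and lyse directly in hot SDS buffer to limit phosphate loss.

4. Probe those lysates for phospho-MSK1 and phospho-MSK2 (the likelier kinase for H3K9me2S10ph), since CREB and FOS can respond through other kinases. If anisomycin raises both phospho-MSK and your histone signal while PDGF raises neither, the assay works and PDGF is too weak a stimulus.

If bulk signal stays flat, the change may be confined to responsive genes, so use ChIP-qPCR at FOS with the S10ph/K14ac antibody. Meanwhile, you can optimize the knockdowns using phospho-CREB and FOS.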